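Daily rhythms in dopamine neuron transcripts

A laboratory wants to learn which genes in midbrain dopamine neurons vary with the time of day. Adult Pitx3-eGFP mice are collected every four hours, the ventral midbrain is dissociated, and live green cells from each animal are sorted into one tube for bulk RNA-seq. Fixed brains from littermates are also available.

Green fluorescence alone does not identify these neurons. Pitx3 also marks cells low in dopamine transporter (Dat, Slc6a3), about half of them non-dopaminergic. Isolation can raise Dat-low cells from roughly a tenth of labelled cells to over half, so an apparent rhythm may belong to other neurons.

Require a Dat-Cre-driven red reporter alongside GFP, and state that this omits Th-positive, Dat-low subtypes. Then score Th and Slc6a3 cell by cell in a sorted aliquot and in littermate sections that include the midline. Evidence on the enrichment's size is thin, so rely on your own comparison.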